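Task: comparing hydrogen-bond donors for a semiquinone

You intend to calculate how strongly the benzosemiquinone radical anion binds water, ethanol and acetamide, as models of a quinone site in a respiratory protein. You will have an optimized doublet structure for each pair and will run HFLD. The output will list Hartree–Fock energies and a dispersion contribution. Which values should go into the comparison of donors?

Check where the Hartree–Fock term comes from. It is easy to copy it from the restricted determinant, which only the dispersion calculation requires. Different references shift that term while leaving dispersion almost unchanged.

Build the total from unrestricted (UHF) energies first: take the complex minus the anion minus the donor, all in the complex's basis, plus dispersion from quasi-restricted orbitals. This gives better average accuracy for halobenzene cations with water and comparable accuracy for small radicals and carbenes. Whether radical anions benefit is unsettled, so verify it for your quinone.

If ⟨S²⟩ for the anion or a complex exceeds about 0.95, treat that as a rough alert and calculate the restricted open-shell and quasi-restricted totals as well. Strongly contaminated UHF can be the worst of the three, although support for this is limited.

With or without an alert, benchmark all three on the water complex against converged DLPNO-CCSD(T). If all miss, or its decomposition shows large nondispersive correlation that triples fail to offset, use that full method. If a restricted reference is clearly closer, adopt it. Otherwise, compare the donors using UHF.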